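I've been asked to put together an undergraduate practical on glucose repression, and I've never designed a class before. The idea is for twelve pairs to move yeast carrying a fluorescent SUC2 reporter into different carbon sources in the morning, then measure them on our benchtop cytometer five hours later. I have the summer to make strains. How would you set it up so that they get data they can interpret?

Give everyone one strain and four conditions, with a known answer to compare against.

1. Integrate a SUC2 promoter driving yeGFP, leaving native SUC2 intact so cells can use sucrose and raffinose.
2. Supply cultures grown overnight in 2% glucose to below OD 0.5, since glucose exhaustion spoils the baseline.
3. Have pairs wash twice and inoculate at OD 0.1 into synthetic medium with 2% glucose, 0.05% glucose, 2% raffinose, or raffinose plus glucose. Shake at 30°C.
4. Run shared untagged and mig1 deletion controls to show background and weakened repression.
5. Collect 10,000 events with preset gates and compare medians. Allow 90 minutes for about 50 tubes, staggering the pairs.

Expect low glucose and raffinose to be bright, and the others dim. Rehearse the full timetable this summer and keep those files as backup data.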